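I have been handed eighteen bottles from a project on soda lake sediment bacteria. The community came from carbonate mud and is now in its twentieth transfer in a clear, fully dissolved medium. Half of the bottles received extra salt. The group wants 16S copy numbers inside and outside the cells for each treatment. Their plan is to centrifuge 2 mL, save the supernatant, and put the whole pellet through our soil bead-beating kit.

My first question is what will actually be in that pellet. With mud, beating everything together can cost more intracellular DNA than the attached cells supply, even at an ordinary kit load. Particles may bind released DNA or shelter cells. For mud I would wash the cells off first, then use whole-cell spikes to decide whether to return the solids, which can help with soil, compost or sludge. Labs disagree about the benefit, so I would check each material.

But these bottles are twenty transfers away from the lake, and everything in the medium is dissolved. The mud was diluted out long ago. My pellet will be biomass, with no matrix to remove, and extra washes and slow spins would only lose cells.

Their plan stands. I will spin at 10,000×g for 30 minutes at 4 °C, purify extracellular DNA from the supernatant without lysis, and bead-beat the entire pellet. I will include an extraction blank, check PCR inhibition by dilution, and report both fractions per millilitre of culture.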